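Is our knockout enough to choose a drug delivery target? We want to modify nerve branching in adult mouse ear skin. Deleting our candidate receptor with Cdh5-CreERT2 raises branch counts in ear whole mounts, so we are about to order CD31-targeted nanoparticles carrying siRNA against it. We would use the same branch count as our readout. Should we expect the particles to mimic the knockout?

They might miss the relevant cells. Your driver can also recombine perineurium, the VE-cadherin-positive, CD31-negative covering of nerve bundles, where losing a receptor can affect branching. So far you have implicated only Cdh5-expressing cells. The evidence is limited and comes from juvenile back skin, so check your ears for reporter-positive, CD31-negative sheaths around thick axon bundles. If they are labeled, compare deletion by Krt19-CreERT, which hits perineurium sparsely but avoids skin vessels, with deletion by an endothelial driver confirmed to avoid perineurium. Order the particles if the latter reproduces your phenotype.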